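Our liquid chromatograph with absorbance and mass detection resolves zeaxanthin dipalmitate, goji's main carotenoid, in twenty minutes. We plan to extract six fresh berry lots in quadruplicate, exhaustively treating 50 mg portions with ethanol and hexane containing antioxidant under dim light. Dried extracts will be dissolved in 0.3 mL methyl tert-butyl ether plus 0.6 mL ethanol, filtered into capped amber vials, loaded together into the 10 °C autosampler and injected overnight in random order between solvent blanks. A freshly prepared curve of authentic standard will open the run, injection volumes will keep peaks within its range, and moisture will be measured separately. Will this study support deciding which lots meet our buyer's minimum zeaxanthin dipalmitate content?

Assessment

A peak area tells you how much zeaxanthin dipalmitate was dissolved in the liquid the needle drew. Converting it to an amount looks sound, since you have a resolved peak, mass confirmation, an authentic standard and blanks for carryover. Converting that to berry content assumes that everything you extracted is still in solution at injection.

Twenty-four samples at twenty minutes take eight hours, and intervening blanks could double that. Chemical degradation over this time should be small, given the antioxidant, amber glass and cooling. Solubility is more doubtful. This molecule is a long, rigid carotenoid with both hydroxyls capped by saturated fatty acids, and it dissolves poorly in ethanol, which makes up two thirds of your solvent. If fresh berries contain roughly 0.3 to 1 mg per gram, each vial holds about 17 to 55 micrograms per milliliter. That could dissolve readily in the ether, pass through the filter after ethanol is added, and then slowly crystallize at 10 °C.

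Your controls would not reliably reveal this. The standards run fresh, before they have time to precipitate, and smaller injections do nothing to the concentration in the vial. Random order spreads the loss among lots without removing it, and the richest extracts could lose the most. Against a fixed minimum, that could make you reject good lots.

Further back, 50 mg is a small portion, but with representative homogenized material, four replicates will show the subsampling scatter, and exhaustive extraction should leave little behind.

I would not base acceptance on the run as written. I cannot be sure of the solubility in your exact mixture, but overnight precipitation is a substantial risk. Keep the extracts dry, cold and under nitrogen, then dissolve and filter them at room temperature in small batches just before injection. Also reinject a rich extract after the longest wait any vial experiences, confirming that its area holds within normal injection precision. With those changes, the study should support your decision.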